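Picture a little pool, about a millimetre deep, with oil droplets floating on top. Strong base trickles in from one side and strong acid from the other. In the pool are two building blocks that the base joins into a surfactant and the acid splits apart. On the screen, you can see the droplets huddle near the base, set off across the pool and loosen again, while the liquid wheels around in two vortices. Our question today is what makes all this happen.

Many of you will say Marangoni flow, since the surface moves away from where surfactant is made. But remember what else enters there. Two molar sodium hydroxide is about eight percent denser than water, and the acid about three. Feeds like these can turn both vortices with no surfactant being made at all.

So ask two questions. What circulates the liquid, and what gathers the droplets? Leave out one building block, keeping the feeds, depth and flow rate as they were. Restore it and leave out the other. Each time, measure the velocity field and note whether droplets huddle. If the wheels keep turning but the huddles go, the surfactant is needed only for gathering. Do compare speeds, since it might still help the flow along.

Have we proved buoyancy? No, because heat, salt gradients and any emulsifier remain. For that, match all the densities and see whether the circulation weakens.

Buoyant speed grows with density difference and the cube of depth, so worry less with dilute feeds or very thin films. And the brief rush after a single drop of base really can be the surfactant's doing.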